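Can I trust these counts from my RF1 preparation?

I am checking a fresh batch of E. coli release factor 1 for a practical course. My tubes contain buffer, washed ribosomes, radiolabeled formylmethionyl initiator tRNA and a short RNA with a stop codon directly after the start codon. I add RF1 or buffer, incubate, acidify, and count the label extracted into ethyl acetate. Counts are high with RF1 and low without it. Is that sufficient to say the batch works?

Your counts arise when the bond between formylmethionine and its tRNA is hydrolyzed. After acidification, the freed formylmethionine enters the ethyl acetate, while label still attached to tRNA stays behind. Extra counts with RF1 therefore measure release.

Leaving out release factors is harder to interpret in complete translation mixtures incubated for hours. In a purified human system, ribosomes can apparently continue through the stop, so luciferase stays bright and the defect shows as longer protein that RNase does not shrink. Not every lab finds this, and anyone using such a mixture should check on a gel.

Your tubes have no elongator tRNAs or elongation factors, so continuing past the stop is impossible. Use the standard calculation. Subtract the buffer counts from the RF1 counts, correct for the share of extract counted, and divide by the ribosome-bound label present at the start. Repeat with independent mixtures, and include the usual control without a stop codon. If the increase is reproducible and requires the stop, the batch is ready for your course.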